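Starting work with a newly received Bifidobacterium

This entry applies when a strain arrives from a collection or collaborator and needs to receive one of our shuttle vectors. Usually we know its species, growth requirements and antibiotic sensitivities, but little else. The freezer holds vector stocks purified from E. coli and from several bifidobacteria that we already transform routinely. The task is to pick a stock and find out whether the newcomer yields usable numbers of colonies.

A quick attempt with a relative's stock can wrongly label the newcomer untransformable, because another strain's methylation can be worse than none.

1. Default to vector grown in dam⁻ dcm⁻ E. coli, which avoids the marks added by standard cloning hosts.
2. Prefer a restriction-deficient derivative of the newcomer when one exists, since its intact methylation matches.
3. Require matching methylome data or a win over unmethylated DNA in the newcomer before using any other donor. Sharing a species guarantees nothing, and too few pairings are known to predict the outcome.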